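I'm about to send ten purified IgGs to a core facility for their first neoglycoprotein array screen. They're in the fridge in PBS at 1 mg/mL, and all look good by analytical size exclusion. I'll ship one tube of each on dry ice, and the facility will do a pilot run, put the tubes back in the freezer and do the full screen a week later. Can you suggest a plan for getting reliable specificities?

Add stabilizer before shipping. Freezing IgG in PBS alone can produce false hits that look specific and intensify with every cycle, without spoiling the size-exclusion trace. Mix nine volumes of antibody with one of 10% bovine serum albumin to reduce them, label the tubes 0.9 mg/mL, and send separate aliquots for each run. Send a chilled, never-frozen portion too. Have the pilot compare the two, especially at dinitrophenylated albumin and the α2-8, α2-4-linked Kdo trisaccharide. If the frozen sample gains signals, switch to 0.2 M trehalose and recheck, or screen unfrozen material.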